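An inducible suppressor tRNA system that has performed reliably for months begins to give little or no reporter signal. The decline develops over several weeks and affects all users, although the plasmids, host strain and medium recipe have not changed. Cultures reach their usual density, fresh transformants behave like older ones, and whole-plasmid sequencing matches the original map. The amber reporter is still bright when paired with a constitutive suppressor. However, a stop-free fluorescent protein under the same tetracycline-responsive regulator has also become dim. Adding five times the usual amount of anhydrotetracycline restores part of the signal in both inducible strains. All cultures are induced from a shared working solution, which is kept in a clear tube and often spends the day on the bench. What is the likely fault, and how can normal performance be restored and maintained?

The shared anhydrotetracycline (aTc) has almost certainly degraded through exposure to light and room temperature. The dim stop-free control places the fault in induction, the constitutive suppressor shows that the amber reporter still works, and partial rescue at five times the dose fits a loss of potency.

1. Make a fresh stock from powder, for example at 1 mg/mL in ethanol or DMSO, following the supplier's solubility guidance. Work in subdued light, and keep the old solution only for the comparison below.
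2. Split one culture of the inducible stop-free strain and compare old and fresh aTc at 0, 10, 25, 50, 100 and 200 ng/mL, with matched solvent. Read fluorescence per OD at the usual time. Normal signal with fresh aTc and a weaker response with the old confirms the diagnosis in a day.
3. Check the suppressor strain at the original dose, then discard the old solution and any media or plates made with it. Don't carry the fivefold dose over to fresh stock, since excess aTc can inhibit growth.
4. Store small aliquots at −20 °C in tightly capped amber or foil-wrapped tubes. Date them, make working dilutions on the day, and discard leftovers.
5. Shield induced cultures and plates from light, especially in illuminated shakers. Add aTc to agar only after it has cooled to about 50 °C, and use the plates promptly.
6. Include the inducible stop-free control in each experiment, and compare each new stock with the last at a roughly half-maximal dose. A saturating dose hides deterioration until much of the activity has gone.

If fresh solution doesn't restore the signal, try a new lot or a working aliquot from another lab, since the powder may also have deteriorated. If that fails too, compare medium made from different ingredient lots and check for a change in incubator lighting.

Repeat any quantitative experiments from the affected weeks, particularly dose responses, because the true inducer concentration was unknown and falling.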